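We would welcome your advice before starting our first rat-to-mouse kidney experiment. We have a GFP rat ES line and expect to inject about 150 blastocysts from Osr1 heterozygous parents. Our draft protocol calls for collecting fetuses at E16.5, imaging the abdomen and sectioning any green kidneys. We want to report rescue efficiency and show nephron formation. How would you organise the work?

Move collection to E13.5, which matters more than anything else here. Rescue requires a tail that is roughly 30–40% rat, and embryos with that much seem not to live beyond E14.5. By E16.5 you could have lost every success.

1. Dissect eleven days after transfer into E2.5 recipients, noting viability and kidney number. Genotype every host, because non-null chimeras occasionally lack kidneys too.
2. Dissociate each tail and measure its GFP-positive percentage by flow cytometry. Lung is a poor guide to kidney contribution.
3. Plot kidney number against that percentage by genotype. Evidence for the threshold is limited, so bracket yours using the lowest null with kidneys and the highest without.
4. Give the fraction of live null chimeras with kidneys above and below it. If none approaches 30–40%, call a negative result inconclusive.
5. Maintain some kidneys on filters in DMEM with 10% serum for five to seven days, then stain for WT1, PAX2 and LTL.

This can demonstrate formation and differentiation, but it will not establish renal function.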